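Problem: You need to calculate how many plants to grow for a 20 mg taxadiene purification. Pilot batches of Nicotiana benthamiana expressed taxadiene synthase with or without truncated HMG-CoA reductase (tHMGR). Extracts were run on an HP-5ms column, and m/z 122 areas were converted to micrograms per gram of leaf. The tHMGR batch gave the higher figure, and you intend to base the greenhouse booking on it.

Action: Verify that figure first, or you may grow far too few plants. tHMGR raises a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107, so the whole gain may be false. Extract leaves expressing tHMGR without the synthase. In full scans of both these and the pilot extracts, look for m/z 218, 203, 175 and 147 at the peak's front. If they appear, adjust the oven program until the compounds separate, and remeasure taxadiene alone. Divide 20 mg by that yield per plant and by your expected fractional recovery.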